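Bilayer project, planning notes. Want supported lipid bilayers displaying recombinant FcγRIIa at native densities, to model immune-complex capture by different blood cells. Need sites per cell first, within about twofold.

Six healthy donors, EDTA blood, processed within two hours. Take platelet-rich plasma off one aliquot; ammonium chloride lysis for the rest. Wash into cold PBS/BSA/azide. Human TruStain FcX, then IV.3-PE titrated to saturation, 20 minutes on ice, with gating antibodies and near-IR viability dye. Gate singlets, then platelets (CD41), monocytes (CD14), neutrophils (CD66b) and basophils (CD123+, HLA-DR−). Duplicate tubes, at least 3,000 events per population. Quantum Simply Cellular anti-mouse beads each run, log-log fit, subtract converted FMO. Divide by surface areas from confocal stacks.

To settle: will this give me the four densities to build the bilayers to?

The beads will convert fluorescence into bound antibody, so the question is whether bound IV.3 represents FcγRIIa equally well on all four populations. Bivalent binding could undercount receptors by up to twofold, which uses much of your tolerance but is bounded. Platelets may fall near or below the lowest bead, although bright PE and FMO subtraction should keep a modest extrapolation usable. Prompt processing and cold staining limit changes in receptor display.

The blocking step is harder to dismiss. TruStain FcX occupies Fc receptors with human IgG, and IV.3 recognizes the ligand-binding region of FcγRIIa. A high-affinity antibody may displace most of the block, but 20 minutes on ice does not guarantee that. Titration argues against severe competition, yet a slowly dissociating blocked fraction could still produce a convincing plateau. Neither the beads nor the FMO would reveal those missing sites.

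Specificity could push the count the other way. IV.3 strongly prefers FcγRIIa, but can bind the closely related FcγRIIb at high concentrations, though results on this differ between labs. That matters little on platelets and neutrophils, and probably little on most monocytes. Basophils carry abundant IIb and comparatively little IIa, so even weak cross-reactivity could supply much of their signal, again with normal-looking controls.

Finally, confocal stacks miss fine membrane folds. Your densities will therefore describe receptors per smooth cell outline, which is a defensible convention for a flat bilayer but probably exceeds the density per true membrane area.

I would proceed with two precautions before fixing the four densities. First, compare IV.3 titrations with and without FcX on one donor, using an Fc-silent IV.3 or Fab to resolve any difference, and drop the block if it masks sites. Second, check whether preblocking with a IIb-selective antibody such as Fc-silent 2B6 lowers the basophil signal, using B cells to confirm suppression, and use the blocked value if it does. I am unsure how large the masking will be, but fairly confident that basophils are your least secure number.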